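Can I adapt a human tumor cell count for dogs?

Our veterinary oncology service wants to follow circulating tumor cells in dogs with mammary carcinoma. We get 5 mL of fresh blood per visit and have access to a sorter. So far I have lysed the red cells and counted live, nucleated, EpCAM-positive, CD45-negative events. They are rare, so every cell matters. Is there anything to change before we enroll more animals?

Best answer: Stop requiring CD45 negativity. In people, some circulating tumor cells carry CD45, which they can pick up from leukocyte vesicles, so your gate could be discarding real ones. I would not assume human frequencies apply to dogs, so measure this yourself.

Identify leukocytes with a pooled lineage channel. The human recipe is CD3, CD14, CD16, CD19, CD20 and CD56, and you will need validated canine reagents covering the same populations. Give CD45 its own color.

Gate live, nucleated singlets with generous scatter limits. Keep every lineage-negative, EpCAM-positive cell, and only then split by CD45. Sort lineage-positive, EpCAM-positive events into another tube, since tumor cells can also carry CD3, CD14 or CD16. Image those before counting or rejecting them, and ideally compare their copy-number profiles with the dog's own leukocytes. Inspect the CD45-positive subset for doublets too.

Add both lineage-negative subsets to the verified lineage-positive cells and divide by your 5 mL. Report each subset alongside its background in an equal volume of healthy dog blood.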